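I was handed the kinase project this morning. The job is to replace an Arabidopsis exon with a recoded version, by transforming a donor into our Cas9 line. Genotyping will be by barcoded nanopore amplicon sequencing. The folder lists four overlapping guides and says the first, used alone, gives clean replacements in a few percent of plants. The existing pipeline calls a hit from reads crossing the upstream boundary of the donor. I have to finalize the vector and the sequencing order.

The natural first move is to load all four guides and let the pipeline count hits. I can see two problems with that. We already have efficient targeting, so further cassettes may add no cutting and could cut clean replacements severalfold. Four copies of the first guide would carry the same risk. And the pipeline would conceal the damage, because a plant repaired properly upstream and badly downstream still counts as a hit. Deeper sequencing cannot reveal an end that my amplicon doesn't contain.

The assay therefore needs fixing first. I'll order primers in the genome beyond both homology arms and sequence the whole interval. I'll call a plant precise only when reads spanning that interval support the correct allele throughout. Boundary hits get a separate tally.

Next I need to know where the guides were ranked. If it was in an all-in-one vector, the order may not carry over to our Cas9 line. In that case I'll test each singly there, measuring indels in around twenty transformants.

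The production vector gets one cassette of the best guide. Provided it still gives a few percent precise plants, I'm done designing.

For barcodes, I need about 3/p plants to be 95% sure of one replacement, with p taken from full-length calls. Budgeting cautiously at 2% makes that 150, so two plates will hold them and the controls.

If p turns out nearer one in a few hundred, extra cassettes become worth a try. I'd test the second-ranked guide by itself and a build with three or four cassettes, with the original in the same round. Reusing the U6 promoter seems acceptable. I'd then ask whether indels increased and run Fisher's exact test on the precise counts, bearing in mind how few there will be.

Support for all this is narrow, and results elsewhere point both ways. If there is spare bench space, I'll check it at our locus with a side-by-side batch.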